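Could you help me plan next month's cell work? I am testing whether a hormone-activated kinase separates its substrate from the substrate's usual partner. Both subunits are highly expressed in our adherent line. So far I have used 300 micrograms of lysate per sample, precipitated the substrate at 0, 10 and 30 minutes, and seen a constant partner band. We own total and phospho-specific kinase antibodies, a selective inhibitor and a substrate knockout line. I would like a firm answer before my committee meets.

The change that matters most is to put the kinase on the beads and ask how much partner accompanies each unit of substrate there.

Your time course describes the whole population of complexes. Its signal drops by roughly f × d, where f is the share attached to kinase and d is the share of those losing the partner. For f = 0.01 and d = 0.8, dramatic remodeling would dim your band by only 0.8%.

Begin with a pilot using the total-kinase antibody, which will capture both resting and active enzyme. Try your detergent and an alternative to confirm that substrate stays attached. Divide the percentage of input substrate recovered by the percentage of kinase recovered to estimate f, remembering that washes bias it downward. Scale accordingly, probably to several milligrams per sample. If no buffer preserves binding, the contact may be too fleeting for this approach.

Next, prepare untreated, hormone-treated and inhibitor-plus-hormone cells. Precipitate the kinase from each, with matched IgG samples to define background. Include your knockout, in which an indirectly bound partner should disappear from the eluate. Probe for all three proteins, verify that inputs stay constant, and give the eluates their own exposure.

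Then work out partner/substrate and substrate/kinase. Your hypothesis predicts that hormone lowers the former and leaves the latter alone. Parallel loss of both subunits means reduced binding. If the inhibitor prevents the ratio change, kinase activity is implicated.

Use leftover lysate for a substrate pulldown, which shows whether altered complexes build up in the wider pool. Any functional assay should also be run on the kinase-bound material.

Tell your committee that the approach rests on limited, semiquantitative work on Akt, so your own replicates and controls must carry the claim. Recruitment of already unpartnered substrate remains an alternative explanation, and the contribution to signaling needs separate testing.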